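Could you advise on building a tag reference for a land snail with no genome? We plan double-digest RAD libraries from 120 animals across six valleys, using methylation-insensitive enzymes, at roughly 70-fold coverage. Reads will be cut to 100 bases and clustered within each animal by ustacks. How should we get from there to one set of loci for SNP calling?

Choose carefully how you combine those 120 lists. A step that reconciles separate lists can omit entries without complaint, and nothing downstream can call a variant at an omitted locus. The customary program, cstacks, can lose most shared tags in plant data, particularly at high coverage, for reasons that remain unproven. Your snails might suffer likewise, leaving the valleys with misleadingly few loci in common. Run it only as a comparison for the following route, which should recover nearly all its shared tags.

Give each consensus sequence a unique name containing the animal's identifier, and pool them in one FASTQ with uniformly high quality scores. Run ustacks again with `-m 1`, since each record is now a whole locus, starting at `-M 2 -N 4`. Retain tags seen in at least 60 snails and, given your enzymes, screen them for repeats. Finally, compare them with one another by blastn and reduce each group with at least 98% identity to one tag before aligning reads. Otherwise a heterozygote can pass for two homozygous loci.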